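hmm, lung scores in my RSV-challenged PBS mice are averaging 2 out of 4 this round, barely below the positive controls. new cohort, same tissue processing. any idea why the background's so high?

My first suspect is the challenge material. RSV alone causes some inflammation in PBS mice, but crude stock also carries cell debris and serum proteins that can push scores up, especially with a new lot or higher dose. The quickest way to sort it out is to have old and new slides scored together blind, including any unchallenged mice from this cohort.

- If only the new challenged mice are high, check the stock's lot, back-titer and mycoplasma status, plus dosing volume and harvest day. Return to the earlier lot or use sucrose-purified virus.
- If unchallenged mice are also inflamed, suspect the cohort. Ask your vet about testing for Mycoplasma pulmonis and respiratory viruses, and compare vendor, substrain, age and bedding. An infection means starting with clean animals.
- If the old slides now score 2 as well, it's scoring drift, which reference images for each grade should fix.

Check whether the positive controls also came in lower than usual, since that would narrow the gap. If they're FI-RSV mice, score alveolitis and eosinophils separately, as these may distinguish the groups when the total doesn't.

If it's still unclear, run four or five mice each with no challenge, uninfected cell preparation, old stock and current stock before the next study. I wouldn't use this round to rule out enhanced disease.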